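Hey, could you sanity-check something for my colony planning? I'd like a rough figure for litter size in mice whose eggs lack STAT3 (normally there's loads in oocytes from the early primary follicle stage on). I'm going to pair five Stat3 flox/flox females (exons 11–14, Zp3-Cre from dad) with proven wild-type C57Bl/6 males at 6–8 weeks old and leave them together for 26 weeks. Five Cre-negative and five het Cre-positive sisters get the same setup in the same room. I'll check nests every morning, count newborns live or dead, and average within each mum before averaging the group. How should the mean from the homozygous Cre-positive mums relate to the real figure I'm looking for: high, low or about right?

If this gave you the wrong figure while both control groups looked fine, the likeliest hidden step would be that the eggs still contained STAT3. Breeding records can't distinguish a dispensable protein from one that was never removed, and STAT3 is already present around the time Zp3-Cre switches on.

For that to mislead you, though, excision would have to fail in a large share of oocytes, or the early protein would have to last until ovulation. Zp3-Cre is normally very efficient and acts near the start of oocyte growth. Roughly two to three weeks of growth and a hundredfold increase in volume follow, so existing protein faces both turnover and heavy dilution. Bringing Cre in from dad also avoids the whole-body recombination you can get through a Cre-expressing egg. Substantial carryover is therefore unlikely, and routine pup genotyping can confirm excision, since every pup from those mums should inherit a deleted allele.

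The other blind spot is loss before counting. The wild-type sires give every embryo a working Stat3 allele, so the embryonic lethality of homozygous nulls won't trim these litters. Any loss caused by missing maternal STAT3 is part of what you want to measure. Mums may eat an occasional newborn before you arrive, but with daily checks that include dead pups, I'd put that at roughly a fraction of a pup per litter, too little to affect colony planning.

Your mean from the homozygous Cre-positive mums should be about right for litter size at birth from STAT3-deficient eggs and wild-type sires over that breeding period. Averaging within each mum first appropriately stops the most frequent breeders from dominating. Use it as it stands, allowing for your usual pre-weaning losses when you convert it to usable mice.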